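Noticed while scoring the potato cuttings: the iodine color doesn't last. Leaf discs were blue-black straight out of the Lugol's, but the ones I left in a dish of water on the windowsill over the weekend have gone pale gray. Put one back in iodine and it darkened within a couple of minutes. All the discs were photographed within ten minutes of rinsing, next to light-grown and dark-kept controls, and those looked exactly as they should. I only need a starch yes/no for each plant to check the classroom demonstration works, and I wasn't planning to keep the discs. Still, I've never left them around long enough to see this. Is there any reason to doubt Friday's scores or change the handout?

Friday's scores are fine. You photographed the discs promptly, and both controls behaved as they should.

The blue-black color depends on iodine held reversibly within the starch. Over a weekend in water, iodine diffuses out and escapes, helped along by a warm, sunny windowsill. The starch stays put, which is why your disc darkened again.

The handout's method needs no change, though you could add: "Score or photograph within ten minutes of rinsing. If the color fades, return the disc to iodine."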